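A pharmacologist would naturally expect a stress dye to brighten as the drug dose rises. Yet in tumour spheroids, total LysoTracker Deep Red fluorescence falls, because it labels living tissue and there is less left to label. A signal can reflect an object's dimensions while we think we're reading its condition.

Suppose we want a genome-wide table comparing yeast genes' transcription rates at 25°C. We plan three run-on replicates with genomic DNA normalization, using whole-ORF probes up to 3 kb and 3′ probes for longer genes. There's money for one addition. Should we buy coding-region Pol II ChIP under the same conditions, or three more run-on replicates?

Our objects also come in many sizes, and if size enters the signal, every repeat reproduces the error. Think of the gene as the spheroid and its length as the amount of tissue. The direction is different, though, and you couldn't have guessed it: here the small ones benefit. On the yeast arrays examined, normalized run-on slopes down with length more steeply than ChIP. Six replicates would just overrate short genes more precisely.

Buy the ChIP, and let it tell you how much slope to keep. Standardize both log2 datasets and draw lowess curves against length, starting with a 20% span, separately for the two probe designs. Treat run-on curve minus ChIP curve as artifact, and subtract it from each gene's run-on score before building your table.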